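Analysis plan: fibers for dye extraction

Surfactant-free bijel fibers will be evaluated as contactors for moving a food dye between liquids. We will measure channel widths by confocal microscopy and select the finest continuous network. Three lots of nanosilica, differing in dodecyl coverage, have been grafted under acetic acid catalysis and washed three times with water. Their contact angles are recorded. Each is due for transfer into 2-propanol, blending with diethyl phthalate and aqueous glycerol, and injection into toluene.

Ahead of the alcohol transfer, each lot will be divided and adjusted in water to pH 7 and pH 8, using 0.1 M NaOH and a meter. Two centrifugation cycles into 2-propanol will follow.

Otherwise the lots would remain near pH 3, and even the winner could have channels about ten times too wide. Greater ionization accompanies finer networks here, contrary to adsorption-barrier reasoning, while contact angles scarcely move. Because the best pH depends on coverage, we will rank their combinations, using widths measured across the entire fiber.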